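Automated pollen scoring is meant to estimate viability by dividing stained grains by total grains. Some genotypes carry small stained blobs, probably extruded cytoplasm, which the program accepts as extra viable grains. Their viability comes out too high.

Pore sizing in gels measures the distance from points in a pore to the nearest matrix. A stray matrix droplet inside the pore is treated as a wall, so the diameter comes out too small, however accurately the droplet is traced.

Both methods assign an identity to a shape without establishing what made it.

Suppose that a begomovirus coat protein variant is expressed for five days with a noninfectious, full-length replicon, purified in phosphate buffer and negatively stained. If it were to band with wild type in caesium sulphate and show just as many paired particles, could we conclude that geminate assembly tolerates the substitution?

"Paired" describes only a shape. Like the blob or the droplet, a double, made of two neighbouring isometric shells, gets credited as the real thing. Full-length DNA allows abundant doubles even when the geminate interface cannot form, and their protein-to-DNA ratio gives normal banding. The result would support encapsidation but could conceal total failure of geminate assembly. Write "paired particles" until you have done the following.

1. Prepare wild type identically, and set scoring criteria on its images.
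2. Score blind, requiring a straight, full-width junction for every geminate. Record doubles, singles and ambiguous particles separately.
3. Where junctions are unclear, compare two-dimensional class averages with a known geminate structure.
4. Call the substitution tolerated if true geminates reach wild-type frequency. If only doubles and singles appear while wild type makes geminates, report a disrupted interface.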